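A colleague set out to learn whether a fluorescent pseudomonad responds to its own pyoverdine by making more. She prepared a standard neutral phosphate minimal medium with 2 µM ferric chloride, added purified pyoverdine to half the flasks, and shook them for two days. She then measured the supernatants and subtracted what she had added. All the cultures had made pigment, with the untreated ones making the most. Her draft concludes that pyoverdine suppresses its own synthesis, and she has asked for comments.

The ferric chloride in the recipe deserves attention first. In neutral phosphate, that amount leaves cells short of iron, so her reference cultures were already producing hard. Pyoverdine makes the iron more accessible, and the resulting drop can conceal real induction. Her subtraction is sound, but the conclusion does not follow.

She should repeat the work with a parallel set on 2 µM ferrous sulfate, freshly dissolved and filtered. Pyoverdine must go in beforehand, to capture the metal before it precipitates. She may object that Fe(II) oxidizes on a shaker. It does, yet this salt can still keep synthesis repressed for two days with no chelator present.

That behavior has limited support across strains, so she should confirm that untreated ferrous cultures grow with barely any pigment, adjusting to the lowest repressing iron level if necessary. Net micromolar production is A400/0.019, for a 1 cm path, less the supplement. An increase over the ferrous control would reverse her conclusion. A 1 µM pyoverdine dose, paired with a control containing only 1 µM iron, would help rule out sequestration.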